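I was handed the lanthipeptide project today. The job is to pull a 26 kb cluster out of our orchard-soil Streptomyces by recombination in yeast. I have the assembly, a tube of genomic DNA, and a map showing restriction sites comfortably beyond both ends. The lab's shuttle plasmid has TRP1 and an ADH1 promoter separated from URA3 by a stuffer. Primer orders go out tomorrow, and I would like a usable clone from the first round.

I must get the layout right first: a 1 kb left arm goes ahead of the ADH1 promoter, a 1 kb right arm goes behind URA3, and the cut falls between promoter and gene. Simply replacing the stuffer with 50 bp hooks would be quicker, but I could end up with no captures, and the roughly 130 bp allowance leaves little room to extend them. If I used long arms and skipped counter-selection, I would mostly be picking empty plasmids. This way, resealed plasmids make Ura3 and their hosts die on 5-FOA, while real captures discard the cassette.

My primers must keep the arms in native order and orientation, within the restriction fragment, without trimming the outer genes' upstream regions. I will replace the stuffer with a short PmeI linker by overlap PCR, check that the site is unique, and assemble everything into cassette-free backbone.

Then I will transform spheroplasts with 0.1–0.2 µg linear vector plus 2–4 µg digested DNA, using tryptophan dropout plates with 1 mg/ml 5-FOA. The design has a short track record, so every candidate gets left, middle and right PCRs and a diagnostic digest.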